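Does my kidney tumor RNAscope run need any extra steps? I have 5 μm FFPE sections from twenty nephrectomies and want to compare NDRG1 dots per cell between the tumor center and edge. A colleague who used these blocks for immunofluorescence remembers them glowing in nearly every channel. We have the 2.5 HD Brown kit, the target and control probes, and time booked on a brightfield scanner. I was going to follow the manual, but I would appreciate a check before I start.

Follow the manual. Your kit deposits DAB, which you will read by transmitted light, so the fluorescence your colleague saw will not interfere with your images.

Glowing tissue matters when RNAscope is read with fluorescent tyramides and the background hides the dots. In that case an alkaline peroxide photobleach goes between AMP3 and the first HRP reagent, because bleaching before hybridization impairs staining. You have no need for that treatment at any stage.

Here is the ordinary sequence, with times to confirm against your kit version.

1. Bake the slides for an hour at 60 °C, dewax in xylene, pass through absolute ethanol and air dry.
2. Apply the kit's hydrogen peroxide for 10 minutes at room temperature, then rinse. You still need this step because it blocks endogenous peroxidase.
3. Carry out target retrieval for the time recommended for your tissue. Rinse in water and ethanol, dry, and draw the hydrophobic barrier.
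4. Digest with the supplied protease at 40 °C as directed, then rinse.
5. Hybridize for two hours at 40 °C, putting NDRG1, PPIB and dapB on neighboring sections.
6. Apply AMP1 through AMP6 at the stated times and temperatures, washing after the probe and after each reagent.
7. Develop with freshly mixed DAB for 10 minutes and rinse in water.
8. Counterstain lightly with hematoxylin, blue the nuclei, dehydrate, clear and coverslip.
9. Scan at 40× and count dots per cell in center and edge regions using the same rules.

Look at the controls before interpreting a case. PPIB should give plentiful dots in both regions, and dapB should be almost empty. Also avoid necrotic areas and deposits of brown pigment, such as hemosiderin, which counting software can mistake for DAB. The dapB section will help you locate those.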